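An immunoblot is meant to show whether cells contain a protein. I've been reading that claudin-23 runs at its single-molecule size in transfected cells lacking other claudins, yet can run several times larger in colon cells, probably as detergent-resistant assemblies. Cut the membrane to the expected position and the evidence goes in the bin.

So a window chosen from one form of something can make another form seem missing.

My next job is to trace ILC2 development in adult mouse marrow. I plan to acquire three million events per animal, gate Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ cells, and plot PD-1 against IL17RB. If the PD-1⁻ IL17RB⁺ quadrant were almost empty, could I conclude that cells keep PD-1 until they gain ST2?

I too would be claiming absence from inside a preselected window. Uncommitted progenitors are my transfected control, the α4β7 gate is my scissors, and late precursors are the discarded band. The biology differs, but I would wrongly delete a stage from the pathway.

In marrow, α4β7 wanes as IL17RB appears and remains low during PD-1 loss, so that quadrant will be nearly empty even when the cells exist. IL18Rα stays until after ST2 is expressed. I'll therefore remove the α4β7 gate and count Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells against fluorescence-minus-one controls, then backgate to measure what my first scheme would have hidden.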